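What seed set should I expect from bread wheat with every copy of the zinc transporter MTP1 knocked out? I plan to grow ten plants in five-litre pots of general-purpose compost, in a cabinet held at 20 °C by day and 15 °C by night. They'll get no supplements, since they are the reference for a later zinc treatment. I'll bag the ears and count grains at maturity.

Best answer: Most people would worry about bagged ears overheating, but your cool cabinet makes that unlikely.

I'd look at the assumption that an unsupplemented reference is an unexposed one. Complex media have ingredients of their own, and can trigger the very response you mean to test. Glioblastoma cells grown with human platelet lysate, for instance, can have interferon signalling running in untreated wells, which probably shrinks the apparent effect of anything added.

Your complex medium is compost, with something like 40 mg/kg zinc. Normal wheat holds the surplus in its stem nodes, but your plants let it through to the flowers. The reference will already be poisoned, and the later treatment will seem to make no difference to yield.

Expect no grain. Zinc toxicity disables both anthers and carpels, so wild-type pollen won't help, and even soil with half the zinc gives no selfed seed.

For a fertile reference, wash the roots completely at the seedling stage and move the plants to half sand, half perlite. Feed three times a week to maturity with a full nutrient solution containing only 0.005 µM zinc sulfate. They should then set seed like wild-type siblings. The evidence comes from one cultivar, so grow those siblings alongside, and check before flowering that the knockouts' pollen turns black in iodine.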